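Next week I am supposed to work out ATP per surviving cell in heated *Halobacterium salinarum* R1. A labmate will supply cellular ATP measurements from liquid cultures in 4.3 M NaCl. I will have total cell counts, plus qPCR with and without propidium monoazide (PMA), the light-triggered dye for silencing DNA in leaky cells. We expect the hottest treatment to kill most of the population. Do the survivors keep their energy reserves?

Everything hangs on my denominator. Ordinary PMA treatment in brine only weakly silences heat-killed R1, so I would be dividing the ATP among too many survivors. That could look like energy depletion even if the living cells were fine.

High salt hampers the dye, but I can't go below 2 M NaCl with these cells, and that reduction alone won't do. I need EDTA and a long amplicon with it. Together they cut the heat-killed signal about a thousandfold or more.

Here is my order of work.

1. I'll pellet the cells and ease them into 0.5 ml of 2 M NaCl, 25 mM KCl and 15% sucrose.
2. I'll add EDTA to 5 mM, wait 10 minutes, and check under the microscope that live rods have rounded.
3. I'll divide each sample and bring one half to 50 µM PMA.
4. Both halves get 10 minutes of darkness, then 40 minutes at 0.5 cm from 470 nm LEDs, shaking gently on ice.
5. I'll lyse 5 µl in 45 µl water and put 1 µl into a 10 µl qPCR for a 579 bp 16S target.

My readout, ΔCt, is the threshold cycle with dye minus that without. Before using real samples, I want nearly zero from unstressed cells and at least 10 from cells held at 70°C for 10 minutes. Mixtures with 0, 25, 50, 75, 90, 99, 99.9 and 100% killed cells will convert ΔCt to a live fraction, where "live" really means membrane-intact.

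I don't know whether heat-stressed survivors will stand the buffer change and EDTA. Damage there would shrink my denominator, so I'll compare live/dead staining before and after those two steps. With staining unchanged and both controls passing, I'll multiply total cells by the live fraction and divide the ATP by that number.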